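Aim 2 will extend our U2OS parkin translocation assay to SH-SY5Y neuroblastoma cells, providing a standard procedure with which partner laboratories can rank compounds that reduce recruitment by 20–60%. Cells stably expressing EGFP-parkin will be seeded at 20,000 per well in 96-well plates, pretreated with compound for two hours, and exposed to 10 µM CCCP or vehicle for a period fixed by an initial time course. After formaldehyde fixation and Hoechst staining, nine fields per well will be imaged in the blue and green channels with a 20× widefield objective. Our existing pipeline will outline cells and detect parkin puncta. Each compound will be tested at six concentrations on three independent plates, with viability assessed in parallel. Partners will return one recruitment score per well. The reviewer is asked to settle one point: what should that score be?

The score must fall steadily as recruitment falls, and resolve partial effects in different laboratories. Puncta per cell is the natural output of the existing pipeline, but recruitment affects it in opposing ways. At first, more parkin on mitochondria makes more spots detectable. Later, coated mitochondria gather near the nucleus and spots merge, lowering the count. SH-SY5Y cells are smaller and rounder than U2OS cells, so merging is a substantial risk with a 20× widefield objective. A partial inhibitor could leave the count unchanged or even raise it. An early time point would reduce clustering, but would not remove optical crowding.

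The percentage of positive cells tolerates merging, but a cell with half the recruitment can still be called positive, compressing the very differences being ranked. Total puncta area also shrinks with clustering, while raw puncta intensity depends on expression and illumination. Colocalisation would require a mitochondrial label that the protocol lacks.

The fraction of each cell's EGFP fluorescence lying within puncta avoids most of these problems. Merging spots retain their combined signal, and dividing by whole-cell fluorescence largely cancels brightness differences. Widefield haze and overlying cytosolic parkin will bias the absolute fraction, but controls on the same plate should absorb much of that. Toxic rounding could distort it, although the parallel viability assay already helps identify such wells.

The score should therefore be the background-subtracted EGFP intensity within puncta divided by whole-cell EGFP intensity, averaged over all expressing cells in the well, including those without puncta. It should be reported with vehicle set to 0% and CCCP alone to 100%. The planned time course should be used to choose an exposure before this score plateaus, and to confirm that the detector retains large merged clusters. Confidence is high that this is a safer ranking measure than puncta number, although the extent of merging in these cells remains unmeasured.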